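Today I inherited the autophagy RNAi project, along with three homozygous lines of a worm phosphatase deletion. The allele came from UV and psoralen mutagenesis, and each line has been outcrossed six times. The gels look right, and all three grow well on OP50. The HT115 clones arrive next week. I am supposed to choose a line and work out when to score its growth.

I can't choose from OP50 plates. A linked background mutation could survive those crosses and only become severe on HT115, even without RNAi, as RB2355's copper importer defect does. I need an independent CRISPR null for comparison. I'll put it, my lines, the original stock and N2 on OP50 and pure empty-vector HT115, using bleached eggs because even 1% OP50 could hide trouble. I'll time them to mid-L4, allowing at least five days. A line that matches the new null on HT115 gets the job and sets my scoring time.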